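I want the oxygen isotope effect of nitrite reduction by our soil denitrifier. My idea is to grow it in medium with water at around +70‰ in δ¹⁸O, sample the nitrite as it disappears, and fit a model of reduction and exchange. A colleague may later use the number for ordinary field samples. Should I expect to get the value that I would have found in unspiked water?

I can't count on it. The true effect will be identical, but fitted oxygen effects shift by several per mil with the label in dense Scalindua anammox cultures. My denitrifier may or may not behave that way, and one water cannot tell me. I'll split each batch among four waters, from unlabelled to about +110‰, fit every bottle separately with exchange, and plot the estimates against water δ¹⁸O. That exposes drift without fixing it. I'll pool only if precise, data-driven estimates agree. Otherwise, my colleague gets each water's value, with the range as uncertainty.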